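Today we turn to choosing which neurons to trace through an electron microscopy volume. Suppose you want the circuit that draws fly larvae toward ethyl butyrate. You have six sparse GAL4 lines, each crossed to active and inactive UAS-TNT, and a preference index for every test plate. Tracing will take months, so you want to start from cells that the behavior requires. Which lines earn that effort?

You cannot choose yet. The active strain may reduce attraction without any driver, making all six look necessary. Inactive TNT misses this, and backcrossing or a saturating odor dose offers no guarantee. The evidence is narrow, so measure it yourself.

Cross both TNT lines to the background strain. Find the lowest concentration at which these driverless larvae and your inactive driver controls are strongly and similarly attracted. Fix it, and retest everything together. Trace only lines whose silenced larvae score significantly below both their inactive control and driverless active TNT.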